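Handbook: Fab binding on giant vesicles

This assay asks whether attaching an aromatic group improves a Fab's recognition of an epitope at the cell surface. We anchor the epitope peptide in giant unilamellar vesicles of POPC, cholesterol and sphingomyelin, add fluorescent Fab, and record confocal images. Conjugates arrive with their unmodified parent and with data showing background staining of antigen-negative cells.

1. Include about 3 mol% DSPE-PEG2000. Bare cholesterol-rich membranes can bind aromatic conjugates without any epitope, whereas cells are probably shielded by their glycocalyx. PEG substitutes for that coat.
2. Titrate 0–5 mol% in peptide-free vesicles with your stickiest conjugate at working concentration, because the default rests on one Fab.
3. Keep the lowest level at which membrane intensity divided by background matches the parent's. Leftover lipid binding would inflate apparent recognition.
4. Compare coated vesicles carrying epitope, alanine mutant or no peptide. Signal confined to the intact epitope confirms specificity.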